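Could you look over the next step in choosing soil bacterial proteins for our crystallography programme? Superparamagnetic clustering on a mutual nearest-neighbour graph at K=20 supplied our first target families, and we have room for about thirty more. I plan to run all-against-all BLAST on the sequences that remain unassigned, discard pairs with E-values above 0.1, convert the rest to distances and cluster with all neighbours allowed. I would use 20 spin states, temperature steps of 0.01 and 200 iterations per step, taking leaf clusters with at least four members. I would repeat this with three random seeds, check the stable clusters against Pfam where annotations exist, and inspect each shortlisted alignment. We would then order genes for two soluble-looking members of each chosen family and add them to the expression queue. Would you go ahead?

An E-value cutoff of 0.1 will admit some chance matches, and allowing all neighbours lets shared domains bridge unrelated proteins. Neither worries me greatly, because weak edges should break as the temperature rises, and inspecting the alignments should expose clusters held together by a short or low-complexity segment. Three seeds are a reasonable guard against noise from the short simulations.

The larger risk comes from how these sequences came to be unassigned. In a mutual graph at K=20, members of a large, dense family fill their neighbour lists with one another. A more divergent relative may list those members without being listed back, and so be left out despite clear homology. Your remaining pool could therefore contain many outlying members of families you have already chosen. Once the assigned sequences are removed and the neighbour limit is lifted, those outliers can join up and look like new families, since the comparison that would reveal their origin is never made.

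Such clusters would be stable across seeds and give convincing alignments, because their members really are related. Pfam would catch some if you compared accessions between rounds, but it cannot help with unannotated families, which may be your most attractive targets. Taking leaf clusters could similarly split one family into several shortlisted entries. I cannot tell how common either will be, but each duplicate costs two genes and a place in the queue.

I would run the clustering as planned, but add one check before ordering. Build a profile from each shortlisted alignment and search it against all the first-round sequences and the other shortlisted clusters. Where it matches an existing target or another candidate convincingly, say at an E-value below 0.001 over most of the intended construct, treat them as one family and give the freed place to the next cluster.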